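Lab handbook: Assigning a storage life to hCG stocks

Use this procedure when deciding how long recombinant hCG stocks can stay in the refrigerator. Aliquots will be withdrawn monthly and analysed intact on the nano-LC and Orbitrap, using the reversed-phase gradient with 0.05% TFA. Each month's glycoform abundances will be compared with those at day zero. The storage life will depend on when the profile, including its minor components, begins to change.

The TFA in this gradient forms adducts that weaken and crowd the peaks being tracked. Settle the acquisition before day zero.

1. Run one aliquot with no dissociation, in-source collision-induced dissociation and minimum-energy All Ion Fragmentation (AIF). Fix the column and source so that only the mode varies. On an Exactive Plus, AIF at 10 eV cuts abundant alpha forms' adduct-to-parent ratio about tenfold, while in-source dissociation can fail. Other instruments may differ.
2. Compare that ratio and parent intensity for strong, medium and weak glycoforms, because all are being tracked. Adducts lie n × 113.993/z higher, for n of one to three and charge z.
3. Check for a shift towards fewer sialic acids against the undissociated run. AIF isn't proven to preserve proportions, and instrumental loss could distort the storage result.
4. If adducts still interfere and resolution can be spared, keep AIF and substitute 0.05% difluoroacetic acid for all the TFA. Halving or blending leaves adducts behind.
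5. Adopt the most helpful conditions that retain the pattern, and use them every month so that results are comparable.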